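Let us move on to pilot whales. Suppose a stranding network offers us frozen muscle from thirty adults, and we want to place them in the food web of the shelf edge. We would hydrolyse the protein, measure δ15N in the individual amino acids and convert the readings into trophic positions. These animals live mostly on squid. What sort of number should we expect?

A quick calculation could put a squid hunter among the grazers. Diet suggests a trophic position (TP) of 4 or a little more, but the familiar glutamic acid–phenylalanine equation, TP = 1 + (Glu − Phe − 3.4)/7.6, falls about two levels short in Norwegian killer whale skin. For our pilot whales, that is a risk to check.

So also calculate the proline version, which gives plausible values in that skin: TP = 1 + (Pro − Phe − 3.1)/4.5.

Labs have had mixed results with it. It can misrank species, and even diet groups in killer whale teeth. We therefore start with muscle from animals of known diet in our own population, ideally two contrasting groups. Each should sit one level above the diet-weighted mean of its prey.

Should TP miss a modest dietary difference, don't count on threonine. First try clustering the profiles of several amino acids, again checking against known diets.

If proline gets both level and order right, we adopt it within this population and tissue. If it gets only the order right, it becomes a relative index. If it reverses the groups, we drop it.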